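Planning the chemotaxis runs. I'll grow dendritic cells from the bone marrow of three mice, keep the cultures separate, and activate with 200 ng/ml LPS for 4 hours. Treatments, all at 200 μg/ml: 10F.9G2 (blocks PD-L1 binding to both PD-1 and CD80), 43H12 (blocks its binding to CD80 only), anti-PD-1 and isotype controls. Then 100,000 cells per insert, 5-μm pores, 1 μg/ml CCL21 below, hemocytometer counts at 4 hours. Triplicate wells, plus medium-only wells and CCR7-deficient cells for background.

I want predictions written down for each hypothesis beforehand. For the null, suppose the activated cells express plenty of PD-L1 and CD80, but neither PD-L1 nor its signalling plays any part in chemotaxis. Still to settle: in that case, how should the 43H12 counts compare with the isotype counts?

43H12 will coat these cells and the isotype won't, so could bound antibody simply keep CCL21 from reaching CCR7? That would need a nearly continuous coat, or PD-L1 sitting tightly against most receptors. Even 100,000 bound antibodies would cover only roughly a few percent of the membrane, and CCL21 is a small protein, supplied at about 80 nM, that diffuses easily between them. Obstruction is not a realistic way to lose migration. Under the null, separating PD-L1 from CD80 changes nothing the cells need for chemotaxis.

Prediction: 43H12 counts should match isotype counts within counting error for each mouse, with both well above the medium-only and CCR7-deficient backgrounds.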